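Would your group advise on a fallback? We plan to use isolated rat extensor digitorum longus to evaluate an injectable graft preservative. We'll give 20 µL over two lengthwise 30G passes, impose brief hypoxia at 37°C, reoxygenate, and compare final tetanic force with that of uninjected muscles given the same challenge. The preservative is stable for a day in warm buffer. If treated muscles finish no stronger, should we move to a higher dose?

Breakdown of the preservative is an unlikely culprit, given its stability in warm buffer. The difficulty is that a single final reading adds the benefit of a treatment to the cost of getting it inside. That cost can be surprisingly high in a material made of long units, where one local breach may stop a whole unit from working.

Your needle probably does this to many of the angled fibers along its path, so treated muscles enter hypoxia already behind. If controls keep 65% of their strength, while treated muscles start at 70% and keep 90% of that, the latter finish at 63%. Substantial protection would look like failure.

That 70% is a realistic starting estimate. Two lengthwise 30G passes cost this muscle about 30% of its maximal specific force, whether or not they carry 20 µL of saline.

Before raising the dose, add needle-only and vehicle groups with matched tracks and timing. Record every muscle's baseline at 100–200 Hz, where the injury is apparent, after injection and before hypoxia. Express final force as a fraction of that baseline. Untreated, needle-only and vehicle muscles should retain similar fractions, and protection should appear as a higher fraction than with vehicle.

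Report absolute specific force too, because a protected graft may still be weaker than one never injected. If you see that pattern, try fewer or shorter passes next.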